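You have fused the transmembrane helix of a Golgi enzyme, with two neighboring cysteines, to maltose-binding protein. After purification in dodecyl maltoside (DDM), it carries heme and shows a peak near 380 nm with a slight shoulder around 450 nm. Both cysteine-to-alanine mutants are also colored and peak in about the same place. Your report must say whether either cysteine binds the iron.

1. The usual approach takes these similar spectra as evidence that neither cysteine matters. What is its flaw?

It assumes that purification preserved the site. Detergent can detach a ligand without releasing heme, making the wild type look like its mutants. The shoulder could be the remnant of a two-thiolate spectrum.

2. Which experiment should come next?

Divide wild-type membranes between 1% fresh Triton X-100 and 2% DDM for an hour at 4°C. Clarify, purify on amylose in 0.1% Triton or 0.2% DDM, respectively, and scan against matching elution buffers. Distinct peaks near 370 and 450 nm suggest two thiolates. If only Triton preserves them, purify all three constructs side by side in Triton and look for loss of the split band in the mutants.

3. What could you then claim?

Such a loss would implicate the cysteines, pending gel filtration and electron paramagnetic resonance. It would not reveal which subunits supply them or what happens in native membranes. Report both detergents, since the evidence favoring Triton is too thin to generalize.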